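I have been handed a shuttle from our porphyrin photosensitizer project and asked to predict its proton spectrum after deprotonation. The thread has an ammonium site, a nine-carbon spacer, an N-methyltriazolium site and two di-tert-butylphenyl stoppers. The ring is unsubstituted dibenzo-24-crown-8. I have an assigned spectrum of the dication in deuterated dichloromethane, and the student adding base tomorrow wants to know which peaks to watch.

First I check what the ring carries, because that decides the sign of my methyl prediction. A flexibly tethered porphyrin would make me expect a downfield move of about 0.6 ppm. Such a dication probably folds its porphyrin against the vacant triazolium, and shuttling then removes that shielding.

This ring is plain dibenzo-24-crown-8. Whatever the wider project involves, this molecule has no porphyrin shielding to lose. I can borrow shifts from ordinary shuttles, so I predict that the N–CH₃ singlet will move upfield as the crown's benzene rings arrive and shield it.

I will also ask the student to follow the triazolium C–H, which should go downfield by around 1.5 ppm, and the neighbouring CH₂, which should go downfield by around 0.7 ppm. The methylenes on either side of the ammonium should go upfield by roughly 1.2 ppm.

The job needs only spectra before and after base in the same solvent, followed by reacidification to confirm that the original peaks return. I see no reason to run a conformer search.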